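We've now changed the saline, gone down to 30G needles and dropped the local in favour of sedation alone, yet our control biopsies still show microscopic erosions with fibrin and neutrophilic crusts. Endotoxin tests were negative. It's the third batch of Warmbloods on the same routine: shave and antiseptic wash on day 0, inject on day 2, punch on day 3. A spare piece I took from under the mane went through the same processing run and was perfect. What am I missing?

The day 0 shave and wash is the likeliest culprit. It can leave horse skin microscopically ulcerated and inflamed days later, even when it looks normal. It has stayed constant through every change, and the mane sample presumably escaped it. Erosions with fibrin and neutrophilic crusts fit three-day-old surface injury, and processing cannot create that reaction.

1. Razor abrasion is my first suspect. Use clean, cool clippers that leave 1 to 2 mm of hair.
2. Antiseptic irritation or scrubbing friction may matter as much. Check the dilution, apply gently, rinse thoroughly with sterile saline and pat dry.
3. Rubbing or flies on the exposed patch are less likely, though the mane protects against those too. Keep rugs and tack off the area and control insects.

Before another full batch, give two or three horses five uninjected patches on the usual body region: untouched, clipped only, shaved only, clipped and washed, and shaved and washed. Punch them on day 3 and have them read blind. Lesions without any injection would confirm the source and show which step to drop. Add a clipped, saline-injected site to check your replacement routine at the same time, and avoid scrubbing before biopsy, which strips the surface you need to assess.

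If you shave to ease sectioning, do it immediately before the punch, so inflammation has little time to develop. This is unproven, so include it in your pilot. If you must shave before injecting, the healing time is uncertain, so try ten to fourteen days and confirm with a baseline biopsy. Treat the epidermal scores from all three batches as confounded, including those from treated sites, where the damage could hide a real effect.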